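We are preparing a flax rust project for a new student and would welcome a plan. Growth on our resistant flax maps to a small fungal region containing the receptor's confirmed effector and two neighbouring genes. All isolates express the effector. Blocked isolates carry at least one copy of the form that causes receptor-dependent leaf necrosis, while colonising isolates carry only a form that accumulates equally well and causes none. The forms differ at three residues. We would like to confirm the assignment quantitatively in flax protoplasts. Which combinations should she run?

She should pair each allele with the receptor in a standard recognition assay.

Expression in colonising isolates can be a warning. When their effector is still recognisable, the mapped locus may encode a suppressor, which shows up only as rescue of cells given receptor plus effector. Your colonisers, though, carry only a form that fails to trigger the receptor, and its gene lies in the mapped region. Effector variation already explains the phenotype, so a rescue screen is unnecessary.

Have her clone both forms and the neighbours' alleles, leaving off signal peptides for intracellular recognition. She should first find a receptor dose that leaves flax protoplasts healthy. Each batch then needs a receptor-only baseline, the receptor with each allele, and matching wells without receptor, all brought to equal DNA with neutral vector.

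Compare viability signals within batches. Receptor-dependent loss of signal with only the blocked isolates' effector confirms the assignment. Check that both forms accumulate in protoplasts too, and treat any new field variant as untested until she has assayed it.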